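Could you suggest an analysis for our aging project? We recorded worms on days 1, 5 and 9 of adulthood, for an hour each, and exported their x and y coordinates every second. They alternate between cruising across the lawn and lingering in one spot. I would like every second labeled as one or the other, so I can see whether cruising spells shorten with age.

Build a hidden Markov model whose emissions are Student's t with five degrees of freedom. Gaussian emissions let isolated extreme frames force switches, even after log transformation, so your spells would come out artificially short.

Supply speed and acceleration magnitude as asinh(value/noise), measuring noise on an immobilized animal. Replace turning angle, unreliable in slow worms, with a binary flag for successive velocities having a negative dot product. On flagged frames, calculate acceleration from their sum.

While fitting, share the covariance between states and hold switching at 1/86,400 per second. Vary that penalty and report its effect on durations.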